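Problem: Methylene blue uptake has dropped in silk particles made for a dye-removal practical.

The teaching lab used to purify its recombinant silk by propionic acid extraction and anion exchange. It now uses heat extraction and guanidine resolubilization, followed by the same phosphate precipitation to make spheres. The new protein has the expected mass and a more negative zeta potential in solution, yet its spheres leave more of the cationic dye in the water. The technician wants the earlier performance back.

Most people would first extend the incubation, trusting that more negative protein must make better binders. However, assembly can reverse the charge ranking, and acid-extracted silk that skips guanidine can yield spheres about twice as negative. Prepare spheres from both routes together and measure their zeta potential in 10 mM NaCl. Compare overnight dye depletion per milligram, including net-neutral rhodamine B as a control. If the acid route improves only methylene blue uptake, charge is the likely reason, so restore that route without guanidine. Evidence comes from one silk with doxorubicin, which makes your own comparison necessary.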